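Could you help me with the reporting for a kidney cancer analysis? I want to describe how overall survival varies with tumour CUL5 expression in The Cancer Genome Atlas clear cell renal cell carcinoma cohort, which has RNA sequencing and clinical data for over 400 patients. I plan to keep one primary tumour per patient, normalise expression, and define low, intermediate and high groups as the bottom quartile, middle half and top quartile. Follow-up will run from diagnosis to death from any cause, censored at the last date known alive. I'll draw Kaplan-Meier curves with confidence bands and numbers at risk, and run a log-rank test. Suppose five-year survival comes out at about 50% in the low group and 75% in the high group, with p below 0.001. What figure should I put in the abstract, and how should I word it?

The right figure follows from your aim, which is to describe how survival varies with CUL5 expression. The groups may well differ in age, grade, stage or metastasis, and that would matter if you claimed that CUL5 affects survival or predicts it independently of those factors. You are making neither claim. If low-expressing tumours tend to be more advanced, that would help explain why those patients fare worse, but their survival would still be as you measured it. The unadjusted Kaplan-Meier estimates therefore answer your question.

Your cut-offs are fixed in advance, each patient is counted once, and roughly 100 or more patients in each outer quartile should give reasonable precision. Five-year survival is easy to interpret, so lead with that, taking the confidence intervals from your curves. Include the intermediate group so that readers can see whether there is a gradient, and state which groups the log-rank test compares.

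Report 50% versus 75%, a difference of about 25 percentage points, along these lines: "Among [n] patients with clear cell renal cell carcinoma in The Cancer Genome Atlas, lower tumour CUL5 expression was associated with shorter overall survival. Unadjusted five-year survival was 50% (95% CI [x–y]) in the lowest expression quartile, [z]% (95% CI [x–y]) in the middle half and 75% (95% CI [x–y]) in the highest quartile (log-rank p < 0.001 across the three groups)."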